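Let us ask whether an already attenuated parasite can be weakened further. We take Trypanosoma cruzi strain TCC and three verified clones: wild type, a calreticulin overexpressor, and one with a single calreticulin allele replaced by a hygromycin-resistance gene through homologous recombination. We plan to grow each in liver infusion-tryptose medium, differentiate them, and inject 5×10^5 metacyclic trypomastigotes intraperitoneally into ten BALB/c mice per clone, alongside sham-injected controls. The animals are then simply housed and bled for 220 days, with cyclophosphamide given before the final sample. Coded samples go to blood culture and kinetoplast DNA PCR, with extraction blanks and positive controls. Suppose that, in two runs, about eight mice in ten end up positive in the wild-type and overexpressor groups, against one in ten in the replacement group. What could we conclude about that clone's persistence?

Let's follow a replacement parasite. It leaves culture, differentiates and enters the peritoneum, where it must resist complement, invade cells and then endure months of immunity. Reduced calreticulin could handicap it at any of those stages, so we cannot separate poor establishment from later clearance using final positivity alone.

Does it stay mutant without hygromycin? Its replacement is chromosomal and is copied at each division. Gene conversion from the remaining allele is possible, but should be rare. More importantly, reversion or contamination with wild type would make this group more positive. Either might explain the occasional positive mouse, which we could genotype, but neither explains the deficit.

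Could it be hiding in tissue when we bleed? Cyclophosphamide gives survivors a chance to multiply, and the same procedure detects the other clones in most mice. A small reservoir could escape detection, but that would still represent a much weaker infection.

With one in ten against eight in ten in both runs, we can conclude that the replacement clone is further attenuated, with markedly less capacity to establish or maintain a detectable long-term infection. That falls short of proving that the negative mice are parasite-free.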